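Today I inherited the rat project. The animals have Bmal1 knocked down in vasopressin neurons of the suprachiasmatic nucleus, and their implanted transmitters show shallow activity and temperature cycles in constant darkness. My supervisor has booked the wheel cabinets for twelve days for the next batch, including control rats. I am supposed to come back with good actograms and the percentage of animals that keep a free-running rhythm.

A twelve-day percentage could count rats as rhythmic just before they stop being so. Mice with Bmal1 deleted in these neurons tend to keep a feeble home-cage rhythm, yet most lose rhythmic running after 10–20 dark days. I therefore can't assume wheels will firm things up. If I only needed a period shift in strongly rhythmic animals, either assay should do.

Results are mixed across labs even for mice, and rats may differ, so I must test this myself.

My priority is extending the booking to four weeks. I'll compute chi-square periodograms for each rat's first and last ten days, report both percentages, and locate any breakdown on the actograms. Pooling the month could hide it. Controls must pass those same short windows, and I'll flag rats that barely run.

I'll also use transmitters throughout and house a parallel group without wheels. If only running deteriorates, I'll suspect that output. If everything deteriorates only in wheel cages, I'll suspect wheel access. If both groups deteriorate, I'll suspect prolonged darkness.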